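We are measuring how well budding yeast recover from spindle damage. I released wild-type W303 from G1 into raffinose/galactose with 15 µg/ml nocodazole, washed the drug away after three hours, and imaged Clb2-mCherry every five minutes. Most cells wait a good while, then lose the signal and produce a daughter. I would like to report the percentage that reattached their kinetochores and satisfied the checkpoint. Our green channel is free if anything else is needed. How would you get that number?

You will need that channel for Mad2-GFP, because the deciding observation is whether Mad2 is still localized when Clb2 starts to fall. Under your conditions, expect it to be present in over half of the cells that fully degrade Clb2. Calling them all recovered could inflate your answer two- to threefold.

The wait and the daughter are both compatible with slippage. Reattachment can take an hour, and modelling suggests that the last few unattached kinetochores hold APC/C back only weakly. Label your current measurements "onset of Clb2 degradation," with attachment unknown, and repeat as follows.

1. Record both reporters from G1 onward, taking about eleven Mad2 planes spaced 0.3 µm apart.

2. Subtract background from Clb2, average across mother and bud, smooth, and find the start of the lasting drop.

3. Tally arrested cells and partial degraders separately. A loss of under half the signal within 90 minutes can count as partial.

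4. Deconvolve the Mad2 stacks, make maximum projections, and run a Laplacian-of-Gaussian filter. Each cell's highest value is its localization index.

5. Multiply the largest G1 index by 1.1 to obtain your threshold.

6. Read the index at degradation onset. Score complete degraders below threshold as satisfied and those above it as slipped. Report each class as a share of all cells, and confirm that nearby thresholds tell the same story.

If you also want Mad2 amounts, sum a 5×5 pixel box around the focus in average projections without deconvolution. Early slippers should tend to be brighter.

Because Mad2 only stands in for attachment, cross-check with a marked chromosome. If it missegregates at frequency p, then 1 − (1 − p)^16 estimates the fraction of haploid cells with any error, assuming chromosomes behave alike and independently. A value near your slippage fraction supports the scoring, though it does not prove that every slipping cell missegregates.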